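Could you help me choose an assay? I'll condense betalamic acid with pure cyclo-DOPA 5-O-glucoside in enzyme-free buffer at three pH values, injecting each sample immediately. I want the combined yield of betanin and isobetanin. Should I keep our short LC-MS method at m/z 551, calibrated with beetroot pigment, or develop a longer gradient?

Pigment decay in storage would be the common concern, but you're injecting at once. What catches my eye is a product recognised mainly by mass, since anything equally heavy could be counted with it. Plant geneticists meet this when donor DNA inserted in the wrong place gives the same PCR band as a true gene replacement.

For that to hurt you, an unwanted isomer needs a way to form. It has one in Nicotiana benthamiana expressing only CYP76AD1 and DODA1, where a host enzyme probably glucosylates position 6, and both standards are needed to tell the resulting gomphrenin I from betanin. Your glucose, however, is already fixed at position 5, and nothing in the tube will move it. Condensation gives betanin and isobetanin, both of which you mean to count. Keep the short method and your beetroot calibration.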